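**Background**

Transfection with polyethylenimine is meant to carry a gene editor into cells and leave a lastingly edited culture. However, the edited proportion can drop after the third day. The best-transfected cells probably also suffer most from the reagent, and the others outbreed them.

Hamster cells lacking certain surface sugars are meant to provide a negative control for binding. Within weeks, sugar-producing cells of unknown origin can dominate the flask and erase the contrast with normal cells. The mechanisms may differ, but in both cultures a shift in membership dilutes the property of interest.

**Exercise**

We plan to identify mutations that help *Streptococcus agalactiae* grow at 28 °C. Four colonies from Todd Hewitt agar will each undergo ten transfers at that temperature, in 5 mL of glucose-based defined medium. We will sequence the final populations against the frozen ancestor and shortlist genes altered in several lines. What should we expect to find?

**Solution**

The transfers, like passage of those animal cells, favour anything that grows better, whether or not for the intended reason. Here the medium is a pressure alongside temperature. It can enrich mutants in *fabT*, encoding the fatty acid synthesis repressor, within one to three overnights. That finding rests on one strain and recipe, but *fabT* may well make the shortlist and be wrongly credited to cool growth.

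Prepare the founders in Todd Hewitt, save reference pellets, wash twice, and enter defined medium only when the experiment starts. Since prolonged passage is essential here, late transfer is insufficient. Carry parallel wild-type lines in the same medium at 37 °C for matching generations. Check *fabT* in whole populations, sequence the genomes of both sets, and do not attribute changes common to both to temperature.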